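Anyone measuring drug potency would take it that the dose added is the dose present. Today's reading says otherwise. Lomitapide can lose its effect while sitting with microsomes, the membrane fragments that supply its target, possibly because they also metabolise it.

I also read that soluble endothelial lipase runs down during warm incubation, and faster with heparin, for reasons still unexplained. The lost activity can be wrongly credited to an inhibitor. I see a common pattern, if no common mechanism: changes at the bench get attributed to the thing under study.

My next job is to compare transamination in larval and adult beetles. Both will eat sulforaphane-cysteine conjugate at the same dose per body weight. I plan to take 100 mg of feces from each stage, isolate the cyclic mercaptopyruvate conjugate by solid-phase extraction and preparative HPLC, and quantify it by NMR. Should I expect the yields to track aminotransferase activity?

My isolation is an incubation too, and whatever can react during it will be undercounted while its product is overcounted. Those assays followed the thing that disappears, and read low. I would be following the thing that appears, so I should read high, perhaps unequally in the two stages. I could report a developmental change in transamination that doesn't exist.

The known source is a 4-amino analogue, which retains the cysteine nitrogen and converts to my marker by itself during purification. The yield therefore doesn't establish transamination at all, and matching handling times, as one would for the lipase, won't fix that.

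I'll first inject fresh crude extracts from both stages, monitoring m/z 295.025 for the analogue and 296.009 for the marker. Then I'll feed the [¹³C₃,¹⁵N]cysteine conjugate. If the analogue keeps ¹⁵N, oxidation becomes my leading candidate, and I'll test each stage's tissue extracts for oxygen or keto acid dependence.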